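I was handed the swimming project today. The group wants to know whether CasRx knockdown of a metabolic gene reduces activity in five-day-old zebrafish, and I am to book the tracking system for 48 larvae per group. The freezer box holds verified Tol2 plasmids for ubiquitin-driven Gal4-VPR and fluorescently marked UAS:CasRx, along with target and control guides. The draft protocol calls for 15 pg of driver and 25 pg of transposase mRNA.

Before I book anything, I need larvae that will be alive and expressing on day five, and this driver is likely to leave almost none. Transposase makes expression broad and lasting, and under those conditions Gal4-VPR is far more toxic than QF-VPR. They share an activation domain, which points to Gal4's DNA-binding domain.

Extra eggs would not save the experiment. Rare survivors would probably make little driver and little CasRx, so I could mistake their normal swimming for evidence that the gene does not matter.

I will rebuild with QF-VPR and QUAS:CasRx for both guide groups. QF-VPR also does harm at high doses, so I will try 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per dose over three clutches. I will count normal, deformed and dead fish through day five, check brightness, and confirm that the target transcript falls.

Each group then needs 48 divided by the healthy, fluorescent fraction of injected embryos, plus spares. The booking can wait until I have that fraction.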